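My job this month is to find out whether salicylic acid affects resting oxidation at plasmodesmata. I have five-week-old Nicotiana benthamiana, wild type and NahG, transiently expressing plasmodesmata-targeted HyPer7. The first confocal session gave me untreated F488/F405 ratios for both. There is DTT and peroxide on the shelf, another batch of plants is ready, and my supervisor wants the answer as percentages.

The percentage is 100 × (R − Rmin)/(Rmax − Rmin), and Rmin is where I could go badly wrong. NahG depletes salicylic acid, and in such leaves DTT can drive HyPer7 towards oxidation, probably through stress-induced peroxide. Giving each genotype its own DTT zero could then make NahG look strongly reduced, even with identical resting ratios.

I will infiltrate both genotypes with mock or 10 mM DTT and image after three minutes. Wherever DTT does not lower the ratio, it is out. In parallel I will co-express plasmodesmata-targeted ascorbate peroxidase, keeping DTT away from those leaves because together they can raise the ratio. Its performance in NahG is uncertain, so I need a no-enzyme control. Whichever single treatment reproducibly goes lowest gives Rmin.

Rmax will come from 10 mM peroxide at three minutes, without the enzyme, with saturation checked over 0.1–10 mM.

If NahG yields no usable floor, both genotypes get a declared wild-type-referenced scale, assuming similar maxima. If those differ, I will normalise to wild-type mock. Any difference I claim must also show in the raw ratios.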